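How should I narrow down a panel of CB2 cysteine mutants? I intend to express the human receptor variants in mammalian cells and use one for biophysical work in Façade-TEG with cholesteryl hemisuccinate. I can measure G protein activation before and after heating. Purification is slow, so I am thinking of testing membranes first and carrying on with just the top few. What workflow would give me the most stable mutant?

Rank the candidates in your final detergent, including the ones that look poor in membranes. That matters more than any detail of the assay.

In your system, replacing the palmitoylated tail cysteine with serine has hardly any effect on stability in membranes, but it strongly destabilizes the purified receptor. The same replacement at a nearby cysteine lowers the apparent melting temperature in membranes by roughly 8 °C, yet leaves the purified protein almost as stable as wild type. Your shortcut would keep the first and throw away the second.

Here is a workable procedure.

1. Express wild type alongside all the candidates. Split each cell batch, keeping part as membranes, so that batch differences are not confused with an effect of detergent.
2. Purify the remainder of each into Façade-TEG with cholesteryl hemisuccinate, keeping the stabilizing agonist CP-55,940 at 10 μM. Allow for one purification per candidate.
3. Set aside an unheated aliquot of every sample to define its starting activity.
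4. Hold the purified samples at 42 °C, and withdraw aliquots onto ice at the same series of times.
5. Measure G protein activation and subtract background. Calculate the fraction remaining as heated activity divided by unheated activity, then rank the mutants using replicate curves.
6. If you have a favourite from membranes, compare it with wild type in both formats before committing, with cell batch, ligand, heating protocol and assay matched. Ask whether its position relative to wild type moves by more than the scatter between replicates.

Don't use one well-behaved mutant to justify skipping the other purifications. Replacing the third tail cysteine gives consistent results in both formats, for example, even though its two neighbours trade places. Agreement speaks only for the mutant you checked.

When the two rankings disagree, follow the one from detergent and scale up its best mutant.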